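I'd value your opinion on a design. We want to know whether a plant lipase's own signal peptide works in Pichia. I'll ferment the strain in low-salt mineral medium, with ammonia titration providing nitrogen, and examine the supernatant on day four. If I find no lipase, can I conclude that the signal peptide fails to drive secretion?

That sample alone cannot exclude secretion followed by destruction. The antigen AMA1 can disappear completely from ammonia-fed Pichia cultures, which makes this a risk worth checking for lipase. Take samples every few hours for reducing gels and ammonium. If a band emerges and is later lost, test 5 g/L ammonium chloride in the starting medium against both 5.5 g/L sodium chloride and no addition. Trust that comparison only if the loss recurs with no addition. Add the time course before you pass judgment on the signal peptide.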